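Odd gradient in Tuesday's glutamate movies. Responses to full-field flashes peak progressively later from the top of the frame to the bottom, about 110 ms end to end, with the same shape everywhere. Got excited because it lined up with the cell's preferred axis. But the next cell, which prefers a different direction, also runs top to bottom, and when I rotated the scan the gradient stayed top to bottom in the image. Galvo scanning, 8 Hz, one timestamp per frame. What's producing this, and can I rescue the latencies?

That's almost certainly the raster delay. At 8 Hz a frame takes 125 ms, so 110 ms fits the sweep minus flyback, and biology wouldn't rotate with the scan.

You can rescue the latencies by giving each ROI its own time: frame start plus row index times the line period from the metadata. Use rows from before motion correction, and check whether timestamps mark frame start or end. Lower rows are sampled later, so they should look earlier on a shared timestamp. As yours look later, check for a flipped image or reversed scan before applying the correction. The right sign will flatten the gradient, and the wrong one will double it.

If flashes weren't frame-locked, pool repeats by corrected time for finer resolution. Next time, use line scans or a strip at 50 Hz or more, and record a photodiode alongside the frame clock.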